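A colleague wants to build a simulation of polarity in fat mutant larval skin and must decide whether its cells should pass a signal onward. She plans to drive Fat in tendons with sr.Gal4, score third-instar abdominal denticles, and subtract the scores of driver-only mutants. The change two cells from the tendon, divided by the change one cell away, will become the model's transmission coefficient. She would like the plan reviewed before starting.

These scores arise from clear turning in some adjacent rows and weak shifts two cells out. Similar distant shifts occur without Dachsous, Fat's binding partner, so they are likely nonspecific. Her ratio could therefore build relay into the model where none operates.

She should add dachsous mutants with the driver alone and with the same Fat construct, matching backgrounds. Rows should be assigned by cell outlines and scored blind per larva as (anterior − posterior)/all denticles. The control's adjacent rows should show no clear repolarisation.

Before fitting anything, she can try subtracting the transgene's effect in dachsous mutants from its effect in fat mutants, with confidence intervals across larvae. The model description should state that this assumes similar, additive nonspecific effects. Only a clear excess in row 0 following row 1, or row 6 following row 5, would support onward transmission, although a small sample may miss a weak one.

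I recommend modelling this mutant skin with a one-cell range, and adding a transmission term only if that excess appears.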